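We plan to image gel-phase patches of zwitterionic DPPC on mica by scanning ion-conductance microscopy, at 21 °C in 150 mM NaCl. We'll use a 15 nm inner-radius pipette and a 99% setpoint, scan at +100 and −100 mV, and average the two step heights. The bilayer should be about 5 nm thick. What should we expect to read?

Your step compares two surfaces that differ in more than elevation. Whenever a second property feeds a measurement, whatever is favoured by that property gets extra credit. Gene-silencing RNAs, for instance, can look weaker when their target lies far from a fluorescent reporter gene, possibly because translation continues after a distant cut.

Here the second property is charge, which sets how far above a surface the pipette stops. That standoff happens to peak near zero charge and fall for either sign, so your nearly neutral lipid gains height over negative mica. Expect 4–5 nm at positive bias and 12–13 nm at negative bias, averaging almost 9 nm, easily mistaken for two bilayers.

Averaging cannot cancel this, because reversing the bias only roughly mirrors the peaked curve. Subtract instead: 5.8 times h(−100) − h(+100), in nm, estimates lipid charge minus mica charge in mC/m². For thickness, measure the step from one bilayer to another stacked on it, or use atomic force microscopy at about 100 pN.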